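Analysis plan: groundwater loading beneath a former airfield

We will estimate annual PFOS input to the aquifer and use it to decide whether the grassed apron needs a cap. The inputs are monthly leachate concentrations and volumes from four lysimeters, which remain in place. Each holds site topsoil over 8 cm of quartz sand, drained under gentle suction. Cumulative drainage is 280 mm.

Leachate loads will not be scaled up directly, because air-water interfaces in drained sand store PFOS. At roughly 65 mm of drainage per centimetre, these beds need about 520 mm for breakthrough, so a cap could wrongly appear unnecessary. We will extract each bed with its pore water and add that mass to the leachate mass before calculating loading. Because the delay is uncertain severalfold, a spare bed will receive PFOS and bromide under realistic unsaturated flow. Replacement units will omit the sand unless its delay is below a tenth of expected drainage.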